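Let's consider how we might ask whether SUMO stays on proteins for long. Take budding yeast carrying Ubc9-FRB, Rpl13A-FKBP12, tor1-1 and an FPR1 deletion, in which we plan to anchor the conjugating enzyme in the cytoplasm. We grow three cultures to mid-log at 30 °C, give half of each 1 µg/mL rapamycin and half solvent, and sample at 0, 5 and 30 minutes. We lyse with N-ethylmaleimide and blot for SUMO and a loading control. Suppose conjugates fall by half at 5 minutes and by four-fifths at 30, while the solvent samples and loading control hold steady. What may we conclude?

Let's imagine we announce rapid SUMO turnover and turn out to be wrong, despite steady solvent lanes and even loading. What could those controls have missed?

First, only the treated cells see rapamycin, so TOR inhibition could be changing SUMO conjugates. But our strain is built to prevent that. The tor1-1 allele makes TORC1 signalling resistant to rapamycin, and deleting FPR1 removes the abundant free FKBP12 that would mediate inhibition and compete with the anchor. Any residual drug effect would have to remove half of all conjugate signal within five minutes in resistant cells, which is very unlikely. The same strain with untagged Ubc9 would confirm this, but our reading doesn't hinge on it.

Next, could we be losing SUMO in the tube? SUMO proteases work quickly in extracts, and a loading control wouldn't reveal that. However, N-ethylmaleimide inactivates those cysteine proteases along with the conjugating enzymes, and both halves are handled alike. We have no good route from lysis losses to a decline that depends on both rapamycin and time.

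Finally, a fading signal could mean that the modified proteins are being destroyed. SUMO-targeted degradation exists, but it would have to clear half the conjugate pool in minutes, and cleavage by Ulp1 and Ulp2 is much the likelier main route. Either way, the conjugates are short-lived, since growth dilutes them by only a few percent in five minutes.

So we may conclude that most SUMO conjugates we detect are transient and need continual conjugation by nuclear Ubc9 to maintain their level. The bulk signal has a half-life of roughly five minutes, probably less because anchoring takes time. That describes the pool, weighted towards abundant and heavily modified targets, and individual proteins may differ. The remaining fifth may be more stable or still within Ubc9's reach.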